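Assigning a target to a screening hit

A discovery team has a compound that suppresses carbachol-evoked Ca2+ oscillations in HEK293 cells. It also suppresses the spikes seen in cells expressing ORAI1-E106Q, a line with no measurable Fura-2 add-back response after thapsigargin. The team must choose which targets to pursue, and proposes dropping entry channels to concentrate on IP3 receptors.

Entry channels remain candidates. A pore mutant can erase the add-back signal yet apparently admit enough Ca2+ to support oscillations, so the compound might simply block that remainder.

Run the carbachol assay in 2 mM Ca2+, treating mutant cells with vehicle, compound or 5 µM Gd3+. Include ORAI triple knockouts to define zero entry. If Gd3+ brings mutant spiking down to the knockout level, those spikes probably depend on influx, and their suppression cannot establish an intracellular target. Repeat this check in any new cell type, since E106Q alone largely stops oscillations in HSG salivary cells.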